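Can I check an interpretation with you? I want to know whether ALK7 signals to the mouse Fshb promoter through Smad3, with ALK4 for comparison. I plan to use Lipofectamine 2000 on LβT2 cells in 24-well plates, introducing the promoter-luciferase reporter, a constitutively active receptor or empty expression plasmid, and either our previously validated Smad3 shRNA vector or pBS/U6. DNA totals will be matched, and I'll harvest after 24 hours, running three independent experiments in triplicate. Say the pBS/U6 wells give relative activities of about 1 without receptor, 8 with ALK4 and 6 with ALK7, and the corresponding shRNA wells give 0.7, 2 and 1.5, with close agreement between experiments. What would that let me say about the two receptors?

I'll trace the signal from the plasmids onward. They enter together, so the cells making luciferase should mostly be those carrying the receptor and shRNA. Untransfected cells keep their Smad3 but produce no light, so they don't dilute the result.

Next, the hairpin has to remove Smad3 mRNA, and existing protein has to decay. I wonder whether 24 hours is enough, because the receptor can start driving luciferase before Smad3 is depleted. But that would make the knockdown look weaker, and the effect here is already large. It mainly means I can't assign the remaining response to a Smad3-independent pathway, since leftover Smad3 could explain it as readily as Smad2.

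Then I ask whether the light could fall for another reason, as empty pBS/U6 doesn't control for expressing a hairpin. A general loss of cells or reporter expression should also lower the baseline, which falls by only 30%, against 75% with either receptor. Even if that whole baseline drop were nonspecific, ALK4 induction still falls from 8-fold to about 2.9-fold, and ALK7 induction from 6-fold to about 2.1-fold. The baseline drop could equally reflect reduced autocrine activin signalling. An off-target effect would have to hit both receptors' expression or their shared pathway selectively, which seems unlikely with a validated hairpin against a known mediator of Fshb transcription. Rescue with shRNA-resistant Smad3 would strengthen that point.

So I'd say that constitutively active ALK7, like ALK4, stimulates the mouse Fshb promoter in LβT2 cells substantially through Smad3. Knockdown reduces fold induction by about 64% for each, indicating similar dependence. I wouldn't infer that ALK4 is intrinsically stronger from 8 versus 6 without comparing receptor expression, and the result shows what activated ALK7 can do without establishing the role of the endogenous receptor.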